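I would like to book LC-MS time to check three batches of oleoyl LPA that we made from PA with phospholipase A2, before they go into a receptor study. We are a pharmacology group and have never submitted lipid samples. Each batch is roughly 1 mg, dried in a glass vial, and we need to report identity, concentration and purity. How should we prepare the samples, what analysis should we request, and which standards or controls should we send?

Request reversed-phase LC-MS/MS in negative electrospray mode, with a full scan for impurities in both polarities and quantification against an internal standard. Check that the facility handles LPA, which tails on metal surfaces, and confirm their preferred solvent.

1. Dissolve each batch in 1.00 mL of LC-MS grade methanol, giving roughly 2.3 mM. Sonicate briefly. If it stays cloudy, possibly from residual calcium, add measured volumes of chloroform and a little water. Use glass with PTFE-lined caps.

2. Send about 50 µL of each, cold, for dilution to around 0.1 to 1 µM. List the starting PA, enzyme source, buffer and any detergent. Store the remainder in dried aliquots under nitrogen at -20 °C or below.

3. Supply commercial 18:1 LPA as the reference, 17:0 LPA as the internal standard, your starting PA, oleic acid, monoolein, a solvent blank and, ideally, a mock preparation without lipid.

4. For identity, request a retention time match, the deprotonated ion at m/z 435.25 and its fragment at 153.0. A smaller, slightly earlier peak of the same mass is usually the 2-acyl isomer. Have it reported separately, since receptor potency can differ.

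5. For concentration, request triplicate dilutions against a calibration curve of at least six points, with equal internal standard throughout. Never spike your receptor stocks.

6. For purity, request a more concentrated injection to look for residual PA (m/z 699.5 if dioleoyl), oleic acid (281.25) and oxidised LPA. PA must separate from LPA on the column because it can fragment into LPA in the source. Bee venom enzyme preparations can also convert some LPA to monoolein, probably through contaminating phosphatase. Negative mode easily misses this neutral lipid, so look for it in positive mode (ammonium adduct, m/z 374.3).

MS peak percentages are not true purity, because lipids ionise differently. For a reportable figure, request charged aerosol detection or quantify PA, oleic acid and monoolein against their own standards. TLC and a phosphorus assay make an inexpensive cross-check. If lipid impurities are appreciable, isolate the LPA by preparative TLC and requantify it.

This analysis will miss residual phospholipase A2, which can affect cells, so include the mock preparation and commercial LPA in your receptor study too.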